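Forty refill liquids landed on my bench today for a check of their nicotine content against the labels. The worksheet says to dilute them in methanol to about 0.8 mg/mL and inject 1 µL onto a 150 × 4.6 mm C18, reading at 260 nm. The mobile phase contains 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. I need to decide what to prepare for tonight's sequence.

One microlitre looks harmless, being under 0.1% of the void volume. However, nicotine is held here by a scarce chaotropic counterion, and even that little methanolic sample can deform its peak differently each time.

I'll make the aqueous component 20 mM in hexafluorophosphate and dilute the liquids in mobile phase. Should the worksheet's salt and solvent be mandatory, I'll drop to 0.5 µL. Exactly how much salt is enough remains uncertain, so before queuing everything I'll superimpose six runs of my strongest sample, checking shapes as well as areas.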